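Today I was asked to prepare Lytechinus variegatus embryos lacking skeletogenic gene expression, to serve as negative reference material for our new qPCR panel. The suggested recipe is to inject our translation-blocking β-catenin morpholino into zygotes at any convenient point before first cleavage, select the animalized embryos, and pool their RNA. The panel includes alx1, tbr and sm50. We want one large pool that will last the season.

My worry is that this negative pool could be positive. A morpholino only prevents further synthesis, so whatever β-catenin accumulates between fertilization and injection remains available. In Paracentrotus lividus, about 20 minutes of translation is sufficient for nearly normal skeletogenic transcript levels, although blocking before fertilization eliminates them. Picking animalized embryos wouldn't protect me, as both treatments yield those.

I'll therefore load the morpholino into unfertilized eggs. Since I can't assume that Lytechinus keeps the same clock, I'll start with a pilot at our culture temperature, including untreated siblings and others injected 10, 20 and 40 minutes after insemination.

I'll collect by stage, at late and mesenchyme blastula, and keep every group separate. Reduced foxA and gcm will tell me that the morpholino is active, but only the three panel genes can tell me whether the material is suitable. A tbr in situ should expose any remaining patches of expressing cells.

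I'll scale up once a schedule has demonstrably removed those transcripts, and I'll write the injection time on every tube.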